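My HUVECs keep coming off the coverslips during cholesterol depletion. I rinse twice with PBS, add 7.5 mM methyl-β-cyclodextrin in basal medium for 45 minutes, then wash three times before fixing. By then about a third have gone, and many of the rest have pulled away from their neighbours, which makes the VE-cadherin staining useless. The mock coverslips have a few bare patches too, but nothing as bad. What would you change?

I'd reduce the MβCD first, since 7.5 mM for 45 minutes is harsh for HUVECs. Try 1, 2.5 and 5 mM for 20 to 30 minutes in warm basal medium, and take the mildest condition that lowers cholesterol by about 20 to 30% in parallel wells.

The bare mock patches suggest that washing contributes too, especially if your PBS lacks calcium and magnesium, which cadherins and integrins depend on. Rinse once with warm HBSS containing both, pipette against the wall and never let the glass dry. Afterwards, skip the three washes and replace the medium directly with warm 4% formaldehyde for 10 minutes.

If the mocks still lift, coat with fibronectin at about 10 µg/mL or use crosslinked gelatin, and give the cells two days at confluence. Polymer imaging slides are a good fallback, as HUVECs usually hold better on them. Phase images after the rinse, treatment and fixation will show which step loses cells.

Depletion itself can loosen VE-cadherin junctions, so include a cholesterol-loaded MβCD control. If that and the mock stay intact, any remaining gaps are probably a real effect of cholesterol loss.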